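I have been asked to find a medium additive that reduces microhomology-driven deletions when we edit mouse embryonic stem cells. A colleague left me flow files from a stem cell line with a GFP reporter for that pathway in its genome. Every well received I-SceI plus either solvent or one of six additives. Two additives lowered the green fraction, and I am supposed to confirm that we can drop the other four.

Can I trust a flat reading? If an additive turns cells green by itself, that gain could cover a real loss of repair. Every well got nuclease, so these files cannot tell me. I need all six additives and solvent on cells without I-SceI, at the original concentrations and timing. The artifact may be uncommon, so I will measure it. Where background holds steady, my colleague's comparison stands. Where it climbs appreciably, I will withhold judgment and retest with linearized, non-replicating plasmids, using intact versions under each treatment to correct for expression.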